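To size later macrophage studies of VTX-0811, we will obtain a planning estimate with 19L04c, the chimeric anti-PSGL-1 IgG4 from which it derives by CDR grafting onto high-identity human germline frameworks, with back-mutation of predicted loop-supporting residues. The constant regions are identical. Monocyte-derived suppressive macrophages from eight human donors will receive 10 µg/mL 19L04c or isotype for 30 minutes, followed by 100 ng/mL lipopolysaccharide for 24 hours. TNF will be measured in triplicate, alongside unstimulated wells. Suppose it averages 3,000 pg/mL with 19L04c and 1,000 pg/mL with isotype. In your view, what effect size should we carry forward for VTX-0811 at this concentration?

The chimera gives a threefold TNF response relative to isotype, an increase of 2,000 pg/mL. Whether that transfers depends on whether humanization changes target engagement at the concentration used.

Replacing mouse frameworks can shift the binding loops and weaken affinity. Here, closely matched germline frameworks and back-mutation of supporting residues make a large loss unlikely, and the retained CDRs should preserve the epitope. The dose also provides a margin, since 10 µg/mL IgG is about 67 nM. The affinity is not given, but for an illustrative dissociation constant of 1 nM, occupancy would be roughly 99%, and a threefold loss would lower it only to about 96%. Even starting from 5 nM, the same loss would move it from about 93% to 82%. Halving occupancy would require the constant to approach 67 nM, a loss of tenfold or much more, which would be unusual in a humanized antibody chosen for development. Modest affinity differences would matter mainly at lower doses.

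A second possibility is altered Fc receptor engagement, which can influence macrophage cytokine release. The constant regions are identical, however, so two antibodies bound to the same epitope should behave similarly in this respect. The assay also uses human cells and the intended concentration, leaving no species or dose extrapolation.

The effect to carry forward for VTX-0811 at 10 µg/mL is therefore about threefold over isotype, or roughly 3,000 versus 1,000 pg/mL under these conditions, with no specific discount for humanization. The ratio should transfer better than the absolute concentrations, which vary widely between donors. Later studies should be sized from the paired log ratios of the eight donors, with an expected mean near 1.1 on the natural-log scale and their observed standard deviation, using the lower confidence limit for a conservative scenario.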